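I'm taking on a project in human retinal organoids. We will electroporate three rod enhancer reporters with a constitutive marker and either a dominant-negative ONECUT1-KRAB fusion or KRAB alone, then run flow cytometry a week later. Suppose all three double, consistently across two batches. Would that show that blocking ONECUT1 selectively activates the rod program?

Everything I'd be measuring belongs to the class I expect to respond. Agreement within a class says little about selectivity, because anything that lifted all classes would produce the same agreement. The Onecut1-Engrailed fusion in chick retina can raise even an unrelated enhancer about 2- to 4-fold over its repressor control, perhaps because more cells differentiate. With another repressor and species that's only a suspicion, but I could be mistaking general maturation for a turn toward rods.

So three doublings wouldn't settle it. I'll add an enhancer, preferably several, from a retinal cell type that ONECUT1 doesn't control, using the same backbone. It must give countable cells at this organoid age, which an enhancerless construct may not. It will get both fusion and KRAB alone, about four replicates each per batch. I'll call a rod enhancer specifically upregulated only if it rises significantly, and clearly more than that reference, in both batches.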